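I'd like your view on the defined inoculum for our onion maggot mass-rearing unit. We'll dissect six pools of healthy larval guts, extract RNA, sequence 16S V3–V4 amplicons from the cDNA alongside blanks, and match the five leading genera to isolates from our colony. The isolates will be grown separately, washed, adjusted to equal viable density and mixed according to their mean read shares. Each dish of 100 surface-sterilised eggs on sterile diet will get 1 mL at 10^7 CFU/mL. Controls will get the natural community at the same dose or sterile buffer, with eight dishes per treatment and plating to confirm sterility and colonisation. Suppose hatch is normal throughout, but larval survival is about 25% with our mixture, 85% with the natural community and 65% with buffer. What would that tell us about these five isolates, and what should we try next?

Survival of 25% against 65% with buffer would suggest that the mixture does harm. If it merely lacked a helpful organism, I'd expect survival near the sterile level. Normal hatch argues against damage from egg sterilisation, and the natural community does well at the same dose, so the total viable count alone is a poor explanation.

The step I distrust is turning read shares into cell shares. Because you sequence cDNA, your reads mostly count ribosomes. A large, rapidly growing cell can contain many times more of them than a slow one, so an active minority in the gut can dominate the profile, though results differ between labs on how far RNA profiles skew the proportions and whether that harms the host. Adjusting the cultures to equal viable density doesn't undo this. It ensures that an organism supplying 40% of the RNA becomes roughly 40% of the inoculated cells, even if it was only a few percent of the gut population. You could therefore be giving newly hatched larvae a large excess of a fast grower, on sterile diet with few competitors. An ordinarily harmless resident might then invade them or spoil their food.

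There is also the chance that matching by genus picked a harmful strain, since V3–V4 often cannot separate it from benign relatives, and coming from your colony doesn't establish its safety. Alternatively, the five may lack a member that normally restrains one of them. Plating to confirm colonisation wouldn't distinguish these possibilities. I'd be fairly sure that this formulation is harmful, provided the pattern holds across dishes, but it wouldn't show that any isolate is unsuitable at its natural abundance. Distorted proportions are my leading suspicion, though far from proven.

I would keep the five for now and rebuild the mixture from their viable counts in healthy young larvae, identifying colonies to get each one's share. Compare it with the original mixture and both controls at the same total dose. In that run, also test each isolate alone at the dose it contributed originally, so that a harmful strain has a chance to show itself. If rebalancing restores survival, you can keep the isolates and change only the recipe.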